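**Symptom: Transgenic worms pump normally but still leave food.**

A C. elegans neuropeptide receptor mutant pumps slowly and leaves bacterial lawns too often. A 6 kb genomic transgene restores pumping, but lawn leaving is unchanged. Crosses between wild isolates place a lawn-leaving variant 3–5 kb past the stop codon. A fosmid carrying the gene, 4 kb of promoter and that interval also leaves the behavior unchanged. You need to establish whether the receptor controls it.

**Likely cause:** Both constructs may lack distant regulatory DNA. Rescue of only one phenotype and a variant outside the gene each suggest this. Covering the mapped interval is no guarantee, because mapping finds only sequences that differ between strains. Essential elements shared by both isolates can lie much farther away in either direction.

**Remedy:**

1. Confirm the receptor's role in lawn leaving with independent alleles and complementation tests.
2. Choose overlapping fosmids that together extend roughly 25–40 kb on each side of the gene. They can recombine within an array to rebuild the region. This is the decisive change. Keep the upstream flank long even though the variant is downstream, and include the whole of any neighboring gene containing the interval.
3. Co-inject the fosmids at about 10 ng/µL each with a fluorescent marker.
4. In parallel, make lines with each fosmid alone, the 6 kb construct and the marker alone. Markers can themselves shift behavior.
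5. Assay at least three independent lines per mixture, at least three times each. Score pumping and lawn leaving separately, since expression may be adequate in one tissue and missing in another.
6. If only the combination rescues, trim each end to find what is required. Also test a version with the receptor disrupted, because the span carries other genes.
7. If nothing rescues, widen the span or use complex genomic carrier DNA before rejecting the gene.

**Cautions:** Do not identify the cells that control lawn leaving from a reporter built on the 6 kb fragment, which does not rescue that behavior. The suggested distances rest on one locus and are not known minima, nor was each flank shown to be necessary. Extra DNA may supply enhancers or simply prevent silencing. Your trimming series will show how much your gene needs.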